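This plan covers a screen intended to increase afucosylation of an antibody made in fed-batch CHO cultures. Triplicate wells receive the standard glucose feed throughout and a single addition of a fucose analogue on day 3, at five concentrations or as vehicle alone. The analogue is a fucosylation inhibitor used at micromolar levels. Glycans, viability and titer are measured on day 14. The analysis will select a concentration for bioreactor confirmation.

Bolus dosing can understate the effect of sugar precursors such as fucose itself, which may need to replace much of the glucose feed. Evidence for that is mixed, so any precursor added later should be checked both ways. This compound is an enzyme inhibitor and need not supply sugar in bulk, so the bolus series will be analyzed as usual.

We will subtract high-mannose glycans from total afucosylated glycans, normalize to vehicle and plot against concentration. The lowest useful concentration with acceptable titer will advance. A flat curve will be reported as inactivity over the tested range.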